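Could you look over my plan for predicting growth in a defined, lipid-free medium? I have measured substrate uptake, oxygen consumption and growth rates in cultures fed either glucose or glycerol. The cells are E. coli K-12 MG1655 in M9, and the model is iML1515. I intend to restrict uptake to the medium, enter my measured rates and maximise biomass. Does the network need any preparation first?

Your plan can go ahead as it stands. Lipid-free medium does cause trouble in the human model Recon3D 3.01, where biomass needs generic Rtotal acyl groups that have no synthesis route and a default triglyceride source conceals the gap. That model needs real acyl-CoAs pooled into its placeholders. You are using iML1515, which builds phospholipids with specified acyl chains from its own fatty acid synthesis pathway, so there is nothing to patch.

Allow uptake of the M9 salts and the trace minerals that the biomass reaction requires. Set the carbon source and oxygen limits from your measurements, in mmol per gram dry weight per hour, remembering to turn off glucose uptake for the glycerol run. Retain the default secretion bounds, maintenance requirement and demand reactions, which drain a few biosynthetic by-products.

Maximise biomass for each substrate and compare the predictions with your exponential growth rates. If they disagree, start with the units, the conversion from optical density to dry weight, and any acetate secretion.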